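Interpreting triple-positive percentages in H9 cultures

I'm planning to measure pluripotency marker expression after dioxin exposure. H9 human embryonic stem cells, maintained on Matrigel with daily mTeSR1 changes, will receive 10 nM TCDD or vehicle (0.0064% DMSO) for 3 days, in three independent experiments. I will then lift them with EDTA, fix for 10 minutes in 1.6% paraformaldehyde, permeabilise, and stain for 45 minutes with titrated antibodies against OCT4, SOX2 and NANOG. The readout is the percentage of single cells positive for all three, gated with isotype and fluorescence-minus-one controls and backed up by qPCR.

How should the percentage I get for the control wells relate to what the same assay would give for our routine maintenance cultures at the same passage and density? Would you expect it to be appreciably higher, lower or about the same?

The assay counts cells whose antibody fluorescence exceeds three thresholds. In healthy H9 cultures most cells clear all three, with NANOG usually limiting because it is dimmer and more variable. Differentiating cells would fall below at least one gate. Autofluorescence and nonspecific binding could add signal, but the gating controls address these, and both should be alike in control and maintenance wells.

The only remaining difference is DMSO, which can reduce pluripotency marker expression and so could lower the baseline. Such effects are generally associated with concentrations from tenths of a percent to 2%. Here, 0.0064% is 64 nL per mL, roughly 0.9 mM, which is about sixteen times below a customary 0.1% vehicle and 150 to 300 times below the 1 to 2% used to prime differentiation. To change the percentage, this trace would have to push many cells below a gate within three days, despite daily replenishment of FGF2 and TGF-beta in mTeSR1. That is very unlikely.

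The control wells should therefore give about the same percentage as maintenance cultures at matched passage and density, roughly 80 to 95% triple-positive for healthy cells, depending on the NANOG gate. They are a sound baseline for the TCDD comparison.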